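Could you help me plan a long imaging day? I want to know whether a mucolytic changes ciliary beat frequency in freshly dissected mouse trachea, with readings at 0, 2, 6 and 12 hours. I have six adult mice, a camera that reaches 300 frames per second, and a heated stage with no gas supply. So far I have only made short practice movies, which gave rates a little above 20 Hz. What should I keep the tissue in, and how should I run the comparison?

Use a bath of sodium chloride, potassium chloride and glucose, and give every treated piece an untreated partner of the same age.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, giving 150, 4.15 and 10 mM. Beating continues for 12 hours without added calcium, magnesium or buffer. Potassium and glucose are what count: plain saline lets the cilia stop within hours, and the two salts alone or Dulbecco's PBS let them slow.
2. Use this solution from dissection onward. Even dissecting in cold saline can cost you over a third of the beating cells.
3. Keep the tissue at 37–37.5 °C without added CO₂. Do not refrigerate pieces for later readings.
4. Divide each trachea between mucolytic and vehicle, and record both at each time. Expect untreated frequency to climb by roughly a third, for unknown reasons. A comparison with hour zero would credit that rise to your drug, so calculate treated minus vehicle within each mouse at each time.
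5. Film one second at about 300 frames per second for frequency.
6. Film ten seconds at 30 frames per second to count beating cells and track 1 µm beads. A few survivors can beat normally while moving no fluid. Divide each bead's net displacement by its path length. Fresh tissue exceeds 0.9, whereas about 0.2 means Brownian motion.

Before committing all six mice, run a 12-hour pilot alongside L-15 with 10% fetal bovine serum. Expect a rise in that medium too, and possibly slower flow late in the day. Support for the simple bath is limited and covers frequency only, so check flow, viability, pH and tolerance of repeated imaging. If your mucolytic shifts the pH, add a buffer to both arms, and if its action depends on extracellular calcium, supply that as well.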